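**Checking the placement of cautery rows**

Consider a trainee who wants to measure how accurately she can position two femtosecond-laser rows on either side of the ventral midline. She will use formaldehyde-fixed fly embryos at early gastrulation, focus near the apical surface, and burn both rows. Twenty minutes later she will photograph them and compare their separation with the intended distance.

Fine control of depth matters when burns must restrain living, moving epithelium. Practical experience with fly gastrulae is that anchors made a few micrometres below the vitelline interface resist and then detach, letting the tissue move again.

These embryos are fixed. Their cells generate no pull, no furrow will advance, and the burns serve only as visible marks, so attachment has no bearing on their separation. The trainee should use her ordinary apical focus, photograph the rows as planned, and subtract the intended separation from the measured one.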